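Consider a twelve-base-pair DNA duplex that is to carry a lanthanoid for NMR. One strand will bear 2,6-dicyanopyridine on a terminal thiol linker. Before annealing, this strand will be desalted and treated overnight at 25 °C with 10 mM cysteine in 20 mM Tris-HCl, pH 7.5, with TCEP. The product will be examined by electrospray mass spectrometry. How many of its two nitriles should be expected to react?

The plan brings a dilute reagent with ionised groups to a highly charged carrier, with few other ions present. Electrostatic effects reach furthest in such solutions, so rates drawn from related small molecules are an uncertain guide.

Here the reagent has a carboxylate and the carrier is a polyanion. On a protein, the same tag reacts far more slowly than other cyanopyridine ligations would suggest: overnight exposure to 10 mM cysteine gives no condensation without salt, and one with 300 mM NaCl. Relief of repulsion is a plausible but untested explanation. For DNA, therefore, zero or one addition is a reasonable suspicion. Such a result could be misread as showing that the tag is incompatible with nucleic acids.

On proteins, both nitriles react when salt and concentrated aminothiol are supplied together. To find out whether this carries over, run a second aliquot at 50 µM in 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5 and 25 °C for 30 minutes. Desalt samples of both for analysis. Each condensation adds 104 Da, so anneal only material that has gained 208 Da.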